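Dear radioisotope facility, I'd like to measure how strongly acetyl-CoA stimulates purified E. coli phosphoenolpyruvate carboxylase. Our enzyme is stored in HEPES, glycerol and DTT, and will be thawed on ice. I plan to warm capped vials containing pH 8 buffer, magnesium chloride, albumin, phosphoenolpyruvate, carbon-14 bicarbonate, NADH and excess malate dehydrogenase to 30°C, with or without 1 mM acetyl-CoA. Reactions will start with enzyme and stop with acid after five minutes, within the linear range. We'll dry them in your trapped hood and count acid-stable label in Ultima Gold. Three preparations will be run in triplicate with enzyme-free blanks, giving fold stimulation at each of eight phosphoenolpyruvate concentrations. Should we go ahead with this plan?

Following the label through the reaction, I first reach oxaloacetate, which could decarboxylate during acidification and drying and lose the carbon just fixed. Excess malate dehydrogenase with NADH deals with that by promptly converting it to malate, which is acid-stable and nonvolatile. Unused bicarbonate leaves as carbon dioxide in the trapped hood, and enzyme-free blanks reveal any label that remains. Before the stop, capped vials and pH 8 keep losses small.

Malate can inhibit the E. coli enzyme, and the activated reactions could exhaust phosphoenolpyruvate or NADH sooner, either of which would shrink the apparent stimulation. Both would also bend the time course, however, and five minutes is stated to be within the linear range.

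Next I consider whether the activator survives. Acetyl-CoA can hydrolyse in alkali or transfer its acetyl group to DTT, but hydrolysis is slow at pH 8 and 30°C, and the DTT arrives diluted with the enzyme. Little of a 1 mM pool should disappear in five minutes. Glycerol can itself activate this carboxylase, but a normal small enzyme addition should leave little of it, equally in both conditions. Contaminating citrate synthase is unlikely to matter with purified enzyme, and citrate would retain the label anyway.

As for counting, the dried residue, taken up in a little water as usual, is compatible with Ultima Gold. Paired vials have nearly identical contents, so quenching should largely cancel in the ratio. Unstimulated activity will be weak at the lowest phosphoenolpyruvate concentrations, making those ratios less precise, but the method is sensitive and the blanks show its floor. Because acetyl-CoA increases apparent substrate affinity, reporting stimulation separately at eight concentrations is appropriate.

I am fairly confident that none of these risks is large enough to distort the measured stimulation, and I would go ahead as planned.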